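To follow nerve decline in ageing flies, researchers stain the branches on flight muscles. The usual stain marks membrane, with or without intact synapses. Branches often keep their length or grow while synaptic proteins disappear, so a search for shrinkage misses the damage.

Plant geneticists judge DNA repair by inspecting Arabidopsis chromosomes during meiosis. Broken ones can look whole in the first division, probably because the pieces are held against their sister copies, and then fragment in the second. In both fields, something visible survives a failure that a more demanding test exposes.

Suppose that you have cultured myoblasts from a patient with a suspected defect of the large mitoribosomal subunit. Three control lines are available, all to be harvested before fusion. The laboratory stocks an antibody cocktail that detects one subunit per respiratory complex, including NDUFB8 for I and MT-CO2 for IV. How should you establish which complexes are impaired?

The stocked reagent reports presence, whereas the question concerns performance. Since performance has further requirements, presence can overstate it.

| System | Reassuring sign | Stricter test |
|---|---|---|
| Fly | Long branches | Synaptic proteins and flight |
| Plant | Intact first division | Fragments after sisters separate |
| Myoblast | Normal MT-CO2 | Other subunits and enzyme activity |

The cases share reasoning, with no common mechanism implied. In fibroblasts with mitoribosomal defects, MT-CO2 can be normal despite complex IV deficiency, so low NDUFB8 looks like an isolated complex I problem. In myoblasts this is a suspicion, which enzyme assays should settle.

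Measure respiratory chain activities whatever the cocktail shows. Also blot nuclear-encoded COX4, using a separate membrane because at about 17 kDa it runs near NDUFB8. Call complex IV deficient if activity falls below the myoblast reference range, and unaffected only if activity and several subunits are normal. With nothing but a normal MT-CO2 band, write "undetermined".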